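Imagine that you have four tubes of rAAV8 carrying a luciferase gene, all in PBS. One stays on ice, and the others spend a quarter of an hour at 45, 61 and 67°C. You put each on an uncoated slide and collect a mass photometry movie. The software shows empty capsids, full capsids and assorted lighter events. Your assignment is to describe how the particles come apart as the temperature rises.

Begin by measuring how often capsids leave the glass in each sample. Display the entire signed histogram, take matching capsid windows on both sides of zero, and calculate U as negative events over all events in those windows. Expect something approaching a half when cold and close to zero above about 60°C, probably because VP1 and VP2 expose regions that grip glass.

Why does that matter? Coming and going brings false counts below 2 MDa. When capsids stick, those counts fade, and your damaged tube can look healthiest. Capsids made only of VP3 would keep leaving and look worse. So ask whether the light events of both signs follow U. You cannot subtract buffer, which has no capsids, or the iced sample, which adheres differently.

Some light material may be real. A genome-sized peak that disappears with nuclease is DNA, while fragments need confirmation by sedimentation velocity.

Be equally careful with a growing empty fraction, since full capsids may simply be lost faster. Labs disagree on whether heat makes new empties, so test that with verified empty-free stock or an internal standard.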